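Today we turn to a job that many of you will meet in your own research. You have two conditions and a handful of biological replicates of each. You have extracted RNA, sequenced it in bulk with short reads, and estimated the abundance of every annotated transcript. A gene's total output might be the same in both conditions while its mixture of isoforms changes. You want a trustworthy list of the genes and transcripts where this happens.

It seems natural to test the estimates as they stand. However, isoforms share sequence, so many reads have uncertain origins, and the estimates vary more than true counts would. Dividing each transcript's counts by its quantification overdispersion makes them approximately negative binomial again.

The key is to match the input to the model. Divided counts improve edgeR, limma and DEXSeq, although DEXSeq remains too liberal for individual transcripts. DRIMSeq gives excess false discoveries regardless. And satuRn should receive raw estimates, because division brings more false hits to the top. Perhaps unequal divisors distort the shares it models, but that explanation is untested.

With three to five replicates, satuRn also detects very little, so its silence tells you almost nothing. The rewritten diffSplice is much more powerful and keeps false discoveries in check. Here is how to use it.

First, run Salmon with Gibbs or bootstrap resampling, and install at least edgeR 4.6 and limma 3.64. Avoid the older diffSpliceDGE.

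Second, import with catchSalmon and compute `catch$counts / catch$annotation$Overdispersion`.

Third, build a DGEList with gene identifiers, and only then apply filterByExpr and normLibSizes.

Fourth, fit your design with glmQLFit. For random blocks or sample weights, use voomLmFit, accepting slightly liberal transcript tests.

Fifth, run diffSplice with the gene identifiers and, in edgeR, your coefficient. This compares each transcript's log-fold-change with those of its sibling transcripts.

Sixth, rank with topSplice. Use t-tests for transcripts. For genes, choose Simes when one isoform stands out and F-tests when several move.

This advice rests on the developers' simulations, which leave out highly variable cohorts and unannotated transcripts, and other labs' results are mixed. So check your own data. After division, ambiguous transcripts should rejoin the trend of biological coefficient of variation against abundance, and the prior degrees of freedom should increase. Histograms of t-test and F-test P-values should be flat except for a peak near zero.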